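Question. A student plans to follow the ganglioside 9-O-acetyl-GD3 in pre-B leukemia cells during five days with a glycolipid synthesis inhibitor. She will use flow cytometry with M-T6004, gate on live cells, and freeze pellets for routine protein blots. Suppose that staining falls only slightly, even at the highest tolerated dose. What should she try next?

Model answer. Her readout depends on one small sugar structure, and she is treating the blot samples as having nothing to say about it. Small attached labels often outlast procedures expected to obliterate them. Biotin-tagged proteins, for example, can still be captured from fixed, colour-stained tissue after hot detergent extraction, probably because the tag stays attached while its binding partner unfolds.

Sugars attached to her cells' proteins might likewise be readable on a blot. The inhibitor does not target these, so she could mistake residual staining for drug failure.

In fact, protein-bound 9-O-acetyl sialic acid can survive SDS-PAGE and transfer, and M-T6004 detects many pre-B leukemia proteins, including sialylated nucleolin near 100 kDa and a band near 75 kDa. Staining cannot be equated with ganglioside. She should lyse treated and untreated pellets in 1% Triton X-100 at pH 7.4 and probe adjacent strips with M-T6004 and anti-nucleolin. To learn whether the ganglioside fell, she should analyze lipid extracts by mass spectrometry, without alkaline treatment.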